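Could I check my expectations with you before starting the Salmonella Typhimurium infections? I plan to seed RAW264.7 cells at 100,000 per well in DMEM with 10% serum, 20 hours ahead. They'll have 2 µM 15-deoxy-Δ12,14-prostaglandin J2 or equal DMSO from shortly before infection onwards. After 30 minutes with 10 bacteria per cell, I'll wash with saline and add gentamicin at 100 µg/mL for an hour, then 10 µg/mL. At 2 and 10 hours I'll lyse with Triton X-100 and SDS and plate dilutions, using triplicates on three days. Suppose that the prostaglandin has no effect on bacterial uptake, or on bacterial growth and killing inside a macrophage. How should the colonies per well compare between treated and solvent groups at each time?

Colony counts depend on the bacteria per macrophage, the number of intact macrophages retained, and recovery on the plate. The supposition fixes the first, leaving the other two to examine.

The prostaglandin is a reactive electrophile and could kill or detach macrophages, exposing their bacteria to gentamicin or removing them in the washes. A twofold fall in colonies would require losing about half the infected cells. Such toxicity generally needs concentrations around 10 µM or higher, whereas this is 2 µM for about ten hours, with serum binding part of the dose. Substantial loss is unlikely, and ten hours allows little difference in proliferation. Infection itself will kill some cells, but should do so in both groups. A cell count in parallel infected wells would confirm comparable retention.

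The remaining steps could matter if they affected recovery unequally. DMSO is matched, and the saline washes and plastic are shared. Some gentamicin enters macrophages by pinocytosis, but the reduction to 10 µg/mL limits this in both groups. Salmonella's outer membrane tolerates the usual brief Triton and SDS lysis, and washing before lysis followed by dilution leaves negligible antibiotic or prostaglandin on the plates. None of these is likely to create a difference.

Treated and solvent wells should therefore give about the same colony counts at 2 hours, and again at 10 hours. Both will probably rise severalfold between those times as the bacteria replicate, with the same fold increase and a treated to solvent ratio near one.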